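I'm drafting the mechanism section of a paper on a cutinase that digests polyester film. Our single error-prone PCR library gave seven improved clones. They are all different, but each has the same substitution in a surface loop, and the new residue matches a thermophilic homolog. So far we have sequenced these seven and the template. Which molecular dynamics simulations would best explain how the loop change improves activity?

Hold the simulations until you have sequenced about four clones picked blindly from the unscreened library. Use plates that require only plasmid retention.

Your seven clones could be relatives. A variant too scarce to show in the template trace can become the majority during amplification or cloning, while its descendants each gain further errors. Nearly any clone you picked would then have the altered loop. The homolog match cannot exclude this, and a simulation could suggest a convincing mechanism for a benefit that does not exist.

If the unscreened clones carry the substitution, regard it as probably inherited and examine the changes that vary among your seven. If they lack it, enlarge the sample before writing that screening enriched it. Should no library remain, describe its effect as unknown until tested.

In every case, make the loop mutant and the other promising single mutants from a colony-purified, verified parent. Assay them beside that parent using fresh transformants, and pair any ineffective candidates with the loop change. Then simulate whichever substitutions really improve film digestion.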